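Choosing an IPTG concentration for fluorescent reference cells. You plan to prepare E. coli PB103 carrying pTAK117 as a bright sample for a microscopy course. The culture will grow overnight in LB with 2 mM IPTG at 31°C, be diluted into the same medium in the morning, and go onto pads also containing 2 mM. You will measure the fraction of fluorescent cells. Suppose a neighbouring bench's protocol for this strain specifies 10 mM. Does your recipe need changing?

A quick comparison of the two protocols would wrongly conclude that your cells are underdosed. The higher concentration has a particular use, which is getting this toggle to remember a brief exposure after the inducer is removed. A 30-minute pulse at 2 mM is missed, while the same pulse at 10 mM switches roughly a third to a half of cells. Anyone seeking the shortest remembered pulse therefore needs to vary concentration as well as time.

Your cells have IPTG in the overnight culture, in the morning dilution and under the coverslip. That is continuous induction, for which 2 mM works. Prepare them as follows.

1. Split a starter culture between LB containing 2 mM IPTG and LB without it, keeping your usual plasmid selection in both. The second tube will show what off cells look like.
2. Grow both overnight at 31°C. Avoid judging the induction from an early sample, since switching at this dose may take around three to four hours to begin.
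3. Dilute each culture into fresh medium of the same composition, and let it reach your usual imaging density.
4. Mount the induced cells on pads with 2 mM IPTG and the uninduced cells on pads without it. You need no washout or inducer-free regrowth, because you are not measuring memory.
5. Image both samples with identical illumination and exposure, and set the on threshold from the uninduced cells.
6. Score at least 500 individual cells in each sample, and divide the number above the threshold by the total scored.
7. Record that fraction with the concentration and induction time, noting that IPTG was present during imaging.

Leave the recipe as it is, and prepare the course samples with 2 mM IPTG.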